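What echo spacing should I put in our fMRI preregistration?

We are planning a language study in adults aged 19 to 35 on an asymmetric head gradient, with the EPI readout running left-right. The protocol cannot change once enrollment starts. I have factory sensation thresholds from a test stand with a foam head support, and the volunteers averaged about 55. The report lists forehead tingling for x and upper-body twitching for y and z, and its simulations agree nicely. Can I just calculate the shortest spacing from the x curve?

Measure the readout axis in your own scanner first, in people aged 19 to 35 whose head position you confirm by imaging. Your spacing depends on the curve least likely to transfer.

On a face-stimulating x axis, lying one centimeter farther out can add something like 20 mT/m to the threshold. Foam supports allow such errors, probably outward because the shoulders limit insertion. Older volunteers push the threshold higher still. Neither matching simulations nor acceptable y and z checks exclude these effects.

1. Enroll 20–30 volunteers across your range, including the youngest. A handful will not do when thresholds vary over twofold.
2. Set them up in the real RF coil at the greatest depth you will use, and measure glabella-to-isocenter offset on localizers.
3. At several rise times spanning your candidate readouts, step up to first sensation, narrow it down finely, and log its site. Do this again with the head 2 and 4 cm outward.
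4. Model the yes/no responses as logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, with zero-to-peak rise time τ, zero-to-peak amplitude G, and covariates φₖ for mean-centered age and offset. People who reach the hardware ceiling without sensation stay in.
5. Evaluate G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for your young participants at full depth. Half would feel that amplitude, so operate below it.
6. Pool with the factory data only after comparing at equal age and position. The residual difference divided by your position slope tells you what displacement would explain it.
7. Among trapezoids that meet your limit and resolution, register the shortest permitted spacing, which is 2τ plus the flat-top time.

If that is too slow, a deliberate, verified footward shift can help, although distortion and lost resolution become limiting past about 2 cm. These sizes are known from only one coil, so let step 3 decide what you would gain.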